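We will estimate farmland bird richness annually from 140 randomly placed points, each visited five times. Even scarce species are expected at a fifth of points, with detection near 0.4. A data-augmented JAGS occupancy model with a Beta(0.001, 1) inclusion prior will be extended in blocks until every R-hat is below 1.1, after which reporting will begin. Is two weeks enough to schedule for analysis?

Reviewers often query roadside bias, but random placement deals with that. My concern is a deadline that hangs on the slowest quantity in a model. Running until everything converges takes a predictable time only if everything keeps moving.

Richness may not. Your design should record virtually every species, and the indicators for unseen ones can then stay unchanged for very long periods, perhaps because a switch needs all 140 points to be unoccupied at once. The report could be held up long after the community parameters had settled.

With this software and prior, it is the nearly complete surveys that push richness R-hat above 1.5, sometimes to infinity, even after 200,000 iterations. Sparser sampling tends to avoid this but gives wide, often inflated estimates, so cutting effort is no solution. Replace the open-ended rule with a fixed iteration budget, and time a pilot to see whether it fits two weeks. Require convergence of the hyperparameters, begin chains from contrasting indicator values, and set aside a day to inspect their richness traces. Publish any persistent sticking with the year's estimate.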